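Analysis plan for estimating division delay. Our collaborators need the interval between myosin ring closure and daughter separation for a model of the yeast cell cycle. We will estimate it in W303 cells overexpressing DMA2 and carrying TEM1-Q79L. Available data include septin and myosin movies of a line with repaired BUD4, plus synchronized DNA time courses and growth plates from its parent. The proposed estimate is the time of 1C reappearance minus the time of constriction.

Subtracting these times would assign a separation delay to filmed cells that may never separate during the experiment. Although this suppressor restores septin clearance and growth in parent and derivative alike, 1C recovery requires the parent's truncated Bud4.

BUD4 allele will consequently be a factor in the analysis. Unperturbed, DMA2-only, suppressor-only and combined strains will be prepared with each allele and matching markers. We will film all eight at two-minute intervals, spot them, and collect DNA profiles through the second cycle, inducing 30 minutes before G1 release.

For each allele, we will first establish that DMA2 alone causes the defect. We will then tabulate septin fate, constriction, division and proliferation individually. A delay will be calculated only where the same strain, under matched conditions, both constricts and regains 1C. Where 4C accumulates after constriction, we will report that separation was not detected and flag a possible late defect. Colonies will not override that finding.

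The modelers will receive allele-specific values restricted to W303, since the cause and wider reach of this effect are unknown.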